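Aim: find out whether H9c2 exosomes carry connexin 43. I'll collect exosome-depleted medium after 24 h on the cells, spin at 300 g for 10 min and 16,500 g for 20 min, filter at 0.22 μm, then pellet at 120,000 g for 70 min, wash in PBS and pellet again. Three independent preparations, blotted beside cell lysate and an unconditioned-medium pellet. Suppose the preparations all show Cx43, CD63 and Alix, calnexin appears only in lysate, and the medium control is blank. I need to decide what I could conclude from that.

CD63 and Alix show that the pellets contain exosome-type vesicles. Could the Cx43 come from cell debris instead? That would need membrane fragments to survive the clearing spins and filter, and they should bring calnexin with them. Calnexin is detectable in lysate but absent from every pellet, so appreciable debris is unlikely. The blank medium pellet excludes the medium as the source, and three preparations show that the result is reproducible. Ultracentrifugation collects small vesicles of both endosomal and plasma membrane origin, so I'll use "exosome" in the usual operational sense.

I could conclude that H9c2 cells release Cx43 in their exosome fraction of small extracellular vesicles.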